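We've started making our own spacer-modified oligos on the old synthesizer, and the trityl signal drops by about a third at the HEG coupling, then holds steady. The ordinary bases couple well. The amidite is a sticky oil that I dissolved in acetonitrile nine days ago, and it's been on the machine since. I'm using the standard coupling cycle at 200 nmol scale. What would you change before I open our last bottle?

My best bet is wet or degraded amidite, made worse by a short coupling. PEG amidites pick up water readily, and nine days in solution is long. A drop that persists means you really are losing chains at that step, while good base couplings largely clear the shared reagents.

1. Fix the moisture first. Let the new bottle reach room temperature before opening, use fresh acetonitrile below 30 ppm water under argon, and stand the solution over activated 3 Å sieves for several hours.
2. Make sure it dissolves. The oil can cling invisibly to the glass, leaving a weak solution. Make it 0.1 M and swirl for 10 to 15 minutes, until no streaks remain.
3. Extend that coupling to about five minutes, and double couple before capping.
4. Check delivery at the modifier port, since a sticky or underprimed line will starve the column.

Before opening anything, run a short test with a fresh ordinary amidite on that port. If it couples poorly, the fault is delivery. If it couples well, try the old HEG with the longer double coupling. Recovery points to the cycle or a weak solution, while continued failure points to spoiled amidite. Phosphorus NMR will confirm this, with intact material near 148 ppm and hydrolysis products around 0 to 15 ppm.

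Queue all your HEG oligos to run within two days of dissolving. Capped failures lack a trityl, so DMT-on purification can rescue runs that still couple poorly.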